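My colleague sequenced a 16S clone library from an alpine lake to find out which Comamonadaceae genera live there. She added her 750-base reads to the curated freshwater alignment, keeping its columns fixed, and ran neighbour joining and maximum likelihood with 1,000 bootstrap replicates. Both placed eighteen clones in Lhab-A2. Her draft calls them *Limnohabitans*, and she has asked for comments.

The agreement between her trees is less reassuring than it looks. Both algorithms and all the bootstrap replicates drew on one alignment, so none could expose its mistakes. Among such similar genera, a few misplaced bases can create a group. Lhab-A2 itself seems to unite true *Limnohabitans* with a *Polaromonas*-related lineage, and a mountain lake can hold either.

The essential revision is to degap the references and align them afresh with her clones in MAFFT. She should sample the whole tribe and include nearly complete sequences from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and all other adjacent genera. A misplaced reference cannot join relatives that were left out.

She should then infer likelihood and Bayesian trees under a fitted model, once with long references and once with everything cut to her 750 bases, and compare these with trees from the old alignment. Do the Lhab-A2 references stay together, and if not, which branch takes her clones?

A clone merits the name if it stays with *Limnohabitans* at both lengths after realignment and matches whichever R-BT065 and Rho-BAL47 probe sites it covers. Uncertain clones should read "Comamonadaceae, Lhab-A2".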